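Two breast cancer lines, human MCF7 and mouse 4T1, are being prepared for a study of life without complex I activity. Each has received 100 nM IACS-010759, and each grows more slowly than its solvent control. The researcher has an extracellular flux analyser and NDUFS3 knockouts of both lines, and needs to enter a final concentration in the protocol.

Under simple inhibition, the activity remaining is 1 / (1 + dose/IC50). Because IC50 varies between models, equal doses leave unequal activity, and even partial inhibition can slow growth. Remaining capacity must therefore be measured in each line. FCCP exposes that capacity, while rotenone plus antimycin A reveals background. Their difference in treated cells, divided by their difference in controls, is the surviving fraction. Raise the dose just until this nears zero. Knockouts lack the target, so their unchanged growth with pyruvate and uridine supports specificity even at several micromolar.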